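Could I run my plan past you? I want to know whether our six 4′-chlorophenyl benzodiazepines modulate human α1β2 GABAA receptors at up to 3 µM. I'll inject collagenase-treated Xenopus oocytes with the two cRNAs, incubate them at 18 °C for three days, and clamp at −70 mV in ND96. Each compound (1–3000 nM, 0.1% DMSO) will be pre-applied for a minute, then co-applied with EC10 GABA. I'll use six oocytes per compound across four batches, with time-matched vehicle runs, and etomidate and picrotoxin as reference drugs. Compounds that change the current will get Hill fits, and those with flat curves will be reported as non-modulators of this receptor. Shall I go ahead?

Consider first what the oocyte builds over those three days. Given α1 and β2, it assembles GABA-gated channels without a γ subunit, so the classical high-affinity benzodiazepine site is absent. That would undermine a screen for ordinary diazepam-like activity, but you are asking about α1β2 itself. Benzodiazepines can also act at transmembrane sites, so the question is meaningful, and a flat curve is a legitimate answer. Any β2 homomers should contribute little to the GABA-evoked current.

Now we clamp the cell and start perfusion. A lipophilic compound can partition into tubing and yolk, but continued flow replenishes it, and a minute of pre-application followed by co-application should give reasonable access to surface receptors. Precipitation is unlikely for typical benzodiazepines at 3 µM, and the vehicle runs cover the 0.1% DMSO.

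Then GABA arrives. At EC10, the receptor desensitizes relatively little and has ample room for potentiation, while still passing enough current to reveal substantial inhibition. That matters because 4′-chloro substitution can favor inhibitory activity, and your plan counts changes in either direction. Over repeated applications, the response may drift as receptors turn over or chloride redistributes, but the time-matched runs experience the same sequence.

Would we recognize modulation if it occurred? Etomidate acts at β–α interfaces and works without γ, while picrotoxin blocks the pore, so together they show that the preparation can report both increases and decreases. Weak benzodiazepine effects might emerge only at tens of micromolar, but that lies outside your question. Likewise, a curve still rising at 3 µM would give an uncertain Hill fit while still demonstrating modulation.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low, because the controls suit this subunit combination and your conclusion is confined to α1β2 receptors at concentrations up to 3 µM.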